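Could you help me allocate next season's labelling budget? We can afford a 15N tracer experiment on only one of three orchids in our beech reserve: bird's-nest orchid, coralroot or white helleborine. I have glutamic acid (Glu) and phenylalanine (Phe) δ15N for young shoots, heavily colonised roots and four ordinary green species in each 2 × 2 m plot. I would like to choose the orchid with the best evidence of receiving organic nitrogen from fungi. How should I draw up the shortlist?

The usual ranking would use trophic position from the Glu–Phe gap, and it could eliminate your best candidate. Fungi raise Glu, but plants feeding on them then raise Phe, by something like 10–20‰. The gap closes again, leaving a position around 1 or lower. I would choose as follows.

1. Compute ε = shoot δ15N − mean δ15N of that plot's green references, keeping Glu and Phe apart.
2. Retain orchids for which both ε values stand clearly above reference variation. Either value may be the larger.
3. Compute shoot minus colonised root for both compounds. Look for a substantial Phe increase with little movement in Glu.
4. Select the species showing both patterns most consistently across plots, using bulk isotopes and nitrogen concentration as a cross-check.

Do not treat the largest enrichment as the greatest dependence, or as evidence of carbon supply. Roots only approximate the fungus, so analyse isolated fungal tissue before committing the money if you can. Be especially cautious about the helleborine, because this approach remains preliminary in green plants.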